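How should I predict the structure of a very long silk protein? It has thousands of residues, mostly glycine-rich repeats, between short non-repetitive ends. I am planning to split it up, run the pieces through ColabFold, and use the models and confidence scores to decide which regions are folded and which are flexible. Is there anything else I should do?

Check how many sequences align to the repeats, and rerun poorly covered ones with Jackhmmer before calling them flexible. ColabFold's MMseqs2 search can leave silk repeats almost unaligned, and the resulting coil is no evidence of disorder.

For the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain, with the filters below, Jackhmmer finds hundreds of times more sequences and the coil becomes a reproducible β-solenoid with pLDDT of roughly 50. Here is a workable procedure.

1. Cut the protein into pieces shorter than 1,000 residues, without splitting domains or masking repeats.
2. Run Jackhmmer against UniRef90, small BFD and MGnify, and pool the hits.
3. Retain those with at least 50% query coverage and 20% identity.
4. Count non-gap sequences per position. If a short end domain loses its homologues, try reducing the coverage cutoff first. Repeats that remain nearly empty give uninformative predictions.
5. Build five models using eight ensemble passes, and relax them with Amber. These passes resample the alignment and are a separate setting from recycles.
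6. See whether the topology recurs among models, separate runs and other repeat domains.
7. Report each domain's search method, depth and pLDDT, noting any dependence on the alignment.

With another protein, filter or software version, Jackhmmer is still the best bet, but first send one piece through both searches with identical prediction settings. Compare depth and pLDDT per residue. A fold appearing with greater depth is alignment-dependent, whereas coil despite deep coverage needs another explanation, such as true disorder. MMseqs2 is fine wherever it already gives deep coverage.

Neither depth nor agreement proves accuracy, as hits may match only in composition. Keep the repeats in, disregard atomic details, and treat a recurring fold as a hypothesis to test against diffraction, chemical shifts, NOE contacts and electron microscopy dimensions in the relevant physical state.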